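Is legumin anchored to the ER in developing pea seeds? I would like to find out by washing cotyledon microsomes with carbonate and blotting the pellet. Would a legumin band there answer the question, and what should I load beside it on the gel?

Your microsomes are crowded with storage cargo. In casein-packed rat mammary organelles, some luminal cargo survives carbonate, so check yours. Blot the washed pellet beside unextracted microsomes for calnexin, protein disulfide isomerase and an abundant luminal cargo, such as vicilin if it is soluble in your preparation. If only calnexin remains, keep carbonate. Otherwise, a candidate worth testing in peas is 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Require that same marker pattern, plus flotation, before calling legumin membrane-associated.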